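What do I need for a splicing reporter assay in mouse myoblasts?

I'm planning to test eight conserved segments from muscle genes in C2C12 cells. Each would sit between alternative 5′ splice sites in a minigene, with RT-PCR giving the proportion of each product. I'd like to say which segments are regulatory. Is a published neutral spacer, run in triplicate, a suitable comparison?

Best answer: Use six to nine spacers. Triplicates tell you how reproducible one sequence is, but nothing about whether it is typical. In human 293T cells, nominally neutral inserts give different splice ratios, and even a published one can repress the intron-proximal donor. Such a reference hides true repressors and makes inert segments resemble enhancers. Whether C2C12 cells behave likewise is unsettled, so look for it in your own assay.

Choose unrelated spacers as long as your segments. Filter them for exonic enhancers and silencers and for conserved intronic motifs of five to seven bases. Run them alongside your segments, three transfections each, and calculate distal / (distal + proximal). Discard a spacer only when a motif match and the predicted shift coincide, and say that you did.

Test segments against the spacer average (t test, p < 0.01), against the variation between spacers, and against the most repressive spacer, which may lose weak hits. This reveals baseline disagreement, although it isn't proven to classify better. Reserve your firm claims for segments that clear all three.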